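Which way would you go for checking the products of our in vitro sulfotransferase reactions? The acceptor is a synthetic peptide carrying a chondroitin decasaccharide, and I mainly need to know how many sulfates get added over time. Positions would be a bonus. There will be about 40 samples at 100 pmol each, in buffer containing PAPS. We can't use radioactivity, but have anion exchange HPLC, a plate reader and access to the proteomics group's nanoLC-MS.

I would use the nanoLC-MS in ordinary positive mode on desalted aliquots. Count sulfates from the intact mass (79.9568 Da each), since HCD strips them but gentle nanospray appears to leave most attached. Check one late time point first: lighter forms that exactly track heavier ones suggest source loss, so soften the source or try negative mode.

Sulfation can change MS response, so for accurate proportions, compare a few samples by anion exchange HPLC, where each added sulfate delays elution. That is also your fallback.

Try a narrow-bore strong anion exchange column with 0 to 1 M NaCl over 30 minutes in dilute phosphate, detecting at 214 nm. First check that 50 pmol of acceptor gives a good peak. Run a no-enzyme control and monitor 260 nm to locate PAPS and PAP, desalting if they overlap your products.

For positions, digest late time points with chondroitinase ABC and compare the disaccharides with standards. This distinguishes 4- from 6-sulfation, though not the location along the chain.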